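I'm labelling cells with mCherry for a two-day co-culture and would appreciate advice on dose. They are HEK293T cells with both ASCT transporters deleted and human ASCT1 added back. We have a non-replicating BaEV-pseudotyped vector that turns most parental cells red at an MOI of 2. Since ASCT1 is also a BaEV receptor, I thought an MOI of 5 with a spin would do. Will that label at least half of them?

Expect well under one percent without the spin, and at best a few percent with it. Your parental cells take up the vector mainly through ASCT2. With only human ASCT1, the usable titre is roughly a thousandfold lower or worse, even though such cells fuse readily with BaEV envelope. Spinning recovers only severalfold.

For two days of co-culture, use a tracking dye. For permanent mCherry, use a VSV-G pseudotype.

Should the experiment require BaEV itself, try MOIs of 1, 3 and 10 on your add-back clone, the parental line and the unrescued knockout. Spin all of them or none, since spinning also raises background. Record enough events to see about 100 red add-back cells, and subtract the knockout's positive fraction to get f.

Calculate relative efficiency as r = −ln(1 − f)/MOI. Within the doses tested, predict labelling as 1 − exp(−r × MOI). Reaching half requires r × MOI of about 0.7, which is probably far beyond that range. Few clones have been characterised and they differ, so trust your own r.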